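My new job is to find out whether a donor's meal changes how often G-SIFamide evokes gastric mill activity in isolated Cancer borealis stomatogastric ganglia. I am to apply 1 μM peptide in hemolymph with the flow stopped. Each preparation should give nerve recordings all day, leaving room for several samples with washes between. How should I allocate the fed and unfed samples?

I should randomly assign each ganglion one hemolymph type, challenge it once, and compare between ganglia. A single incubation like this largely stops the peptide from evoking the gastric mill rhythm again, despite washing, so later samples would look weak because they came later. Pyloric acceleration survives and cannot tell me that a preparation has recovered. I will count a response when long inferior cardiac bursts come with pyloric interruptions and coordinated lateral gastric, anterior median and dorsal gastric activity. This means more dissections, so I will order one crab per challenge.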